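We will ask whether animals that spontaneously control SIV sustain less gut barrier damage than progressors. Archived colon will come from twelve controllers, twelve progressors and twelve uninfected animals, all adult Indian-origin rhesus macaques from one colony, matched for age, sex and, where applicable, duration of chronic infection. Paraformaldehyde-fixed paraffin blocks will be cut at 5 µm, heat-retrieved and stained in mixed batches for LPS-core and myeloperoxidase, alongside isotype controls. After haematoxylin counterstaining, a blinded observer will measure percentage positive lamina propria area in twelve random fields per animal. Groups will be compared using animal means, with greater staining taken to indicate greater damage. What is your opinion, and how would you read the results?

Bacterial material reaches the lamina propria by crossing the epithelium, after which it may remain free, enter macrophages or drain to lymph nodes and liver. LPS-core staining therefore reflects entry minus removal, and controllers could conceivably stain less because they clear it better. Myeloperoxidase helps here, since it mainly reports neutrophil recruitment. Efficient clearance behind a badly injured epithelium would be unlikely to leave both markers low.

Processing could also remove or relocate the signal. Solvents may extract some free LPS, but material within fixed bacteria and phagocytes should be better retained, and all groups receive the same treatment. Luminal bacteria could overwhelm a whole-section measurement, but scoring only lamina propria excludes most of them, and occasional carryover during cutting should also appear in uninfected tissue.

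Endogenous peroxidase could mimic staining if detection uses horseradish peroxidase, making neutrophil-rich tissue look LPS-positive. The isotype controls would expose this, while mixed batches spread retrieval differences across groups. Expansion of the lamina propria by inflammation could dilute percentage area, but that would tend to shrink the expected difference rather than create it.

None of these risks seems strong enough to justify a change, and I am fairly confident the study should go ahead as planned. If both markers are lower in controllers than in progressors, that supports less barrier damage, with uninfected animals showing how much abnormality remains. Similar elevation in both infected groups would suggest damage despite viral control. Disagreement between the markers would leave damage unresolved and should be reported as separate findings on microbial burden and inflammation. Any difference would describe the colon during chronic infection, without establishing whether a preserved barrier is a cause or a consequence of control.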